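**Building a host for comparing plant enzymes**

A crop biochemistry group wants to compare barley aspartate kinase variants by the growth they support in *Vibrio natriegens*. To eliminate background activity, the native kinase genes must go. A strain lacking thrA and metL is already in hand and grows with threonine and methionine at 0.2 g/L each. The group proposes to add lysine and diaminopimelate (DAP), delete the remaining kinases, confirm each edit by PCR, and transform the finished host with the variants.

A nutrient can replace a pathway only if enough of it reaches the place where it is used. Aspartate kinase feeds the synthesis of several amino acids, including the cell wall component DAP. In *V. natriegens*, external DAP seems unable to replace the internal supply, possibly for lack of import. The thrA metL mutant is misleading because its other kinases still provide DAP. Removing them all is likely to give no mutants, however generous the medium.

The solution is to keep a functional kinase in the cell at every stage.

1. Inventory the isozymes. There are at least four, counting ThrA and MetL. Identify the deletion that would remove the final activity.
2. Before making it, introduce a curable helper that constitutively expresses a kinase known to work. Its origin and marker must suit the editing plasmid, and it must carry no guide target or homology arm.
3. Make the deletion on ordinary salt-supplemented rich medium, with selection for both plasmids. Attempt it also in empty-vector cells given DAP. Success only with the helper indicates that feeding failed while editing worked.
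4. Verify every kinase locus by sequencing and by PCR primed beyond the arms. Complemented cells will show no DAP requirement.
5. Cure the editing plasmid. Introduce each barley variant on a compatible vector, and only then cure the helper. A helper that cannot be lost suggests that the variant supplies too little activity.
6. Remove antibiotics and check vector retention over the length of the growth assay.

The case against DAP rescue is indirect, resting on mutants that could not be made in one background, and this workaround still needs confirming locally. Anyone who requires a plasmid-free host should first repress a tightly controlled kinase copy in the mutant and compare growth across DAP concentrations, with lysine, threonine and methionine supplied.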